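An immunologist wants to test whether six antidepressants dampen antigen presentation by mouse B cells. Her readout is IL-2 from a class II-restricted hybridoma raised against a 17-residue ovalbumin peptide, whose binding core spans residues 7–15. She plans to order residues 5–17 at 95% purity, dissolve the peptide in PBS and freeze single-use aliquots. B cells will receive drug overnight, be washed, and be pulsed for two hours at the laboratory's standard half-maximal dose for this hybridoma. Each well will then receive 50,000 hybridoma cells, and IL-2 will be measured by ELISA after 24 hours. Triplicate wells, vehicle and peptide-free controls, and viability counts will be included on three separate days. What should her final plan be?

A half-maximal dose belongs to a particular peptide as well as to a hybridoma. The laboratory's figure was presumably established with the 17-residue immunogen, whereas the proposed order lacks its first four residues. The core survives with two flanking residues on each side, so recognition is plausible. However, class II grooves are open-ended, and flanking sequence can affect loading, complex stability and receptor contact. The shorter peptide therefore risks giving a response near background or near saturation, either of which could conceal inhibition. The shift may be small, but the saving on four residues hardly justifies finding out.

Peptide pulsing also assumes that the step of interest comes after antigen processing. Short peptides can load directly onto surface class II molecules, bypassing uptake and proteolysis. Many antidepressants are lipophilic weak bases that accumulate in acidic compartments, making processing a likely place for them to act. A drug could thus impair presentation of protein while appearing inactive in this assay, and none of the listed controls would reveal it.

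The remaining concerns are less pressing. Viability counts address B-cell death, and washing followed by a drug-free pulse should reduce direct effects on the hybridoma, although some carryover remains possible. The stated purity is adequate, single-use aliquots avoid repeated thawing, and three separate days provide reasonable replication if each day is treated as the experimental unit.

She should order the full 17-residue peptide used to set the standard dose, and add parallel wells of drug-treated B cells given intact ovalbumin, at a dose and pulse length first shown to give a roughly half-maximal response in untreated cells. The rest can proceed as planned. Reduced IL-2 with protein alone would point to uptake or processing, while a reduction with both antigens would suggest a later step.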